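A cytometrist naturally assumes that cells brighter than a control lacking an antibody carry that antibody's target. Mast cells in older marrow cultures break the rule by binding antibodies indiscriminately, probably through their granules. A matched antibody of irrelevant specificity reveals the false staining.

A biochemist may likewise assume that every band labelled by a protease probe reflects its reactive group. Yet non-quenched Cy5 cathepsin probes mark serum albumin even without that group, for unexplained reasons. In both fields, the revealing control keeps the reagent and disables just one property.

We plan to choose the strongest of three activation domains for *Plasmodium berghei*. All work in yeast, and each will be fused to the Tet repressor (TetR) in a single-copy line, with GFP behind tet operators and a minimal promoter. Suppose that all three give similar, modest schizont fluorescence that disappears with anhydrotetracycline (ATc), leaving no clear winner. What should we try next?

The only negative condition strips away the whole agent, so any effect of the shared framework is booked to the variable part. TetR is that framework, as the antibody's body and the probe's scaffold were above. It can activate such a reporter on its own in *P. berghei*. Three apparently equal activators might therefore be three inert attachments, and optimising them would waste months.

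Next, make a single-copy line expressing TetR alone, with locus, promoters and reporter unchanged. Do not imitate the irrelevant antibody by scrambling a domain, because scrambled domains can activate. Confirm comparable TetR levels and compare untreated schizonts across independent experiments. A domain's activity is its significant excess over this line. If none shows any, record no detectable contribution and screen new candidates against the same baseline.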